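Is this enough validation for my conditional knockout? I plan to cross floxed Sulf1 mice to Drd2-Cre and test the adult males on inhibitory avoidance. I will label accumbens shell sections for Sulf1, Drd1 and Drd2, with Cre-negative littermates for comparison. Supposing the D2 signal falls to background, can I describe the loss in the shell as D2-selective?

Yes. The cross that causes trouble is floxed Sulf1 with the GENSAT Drd1-Cre line, in which the mRNA falls below threshold in most D2 neurons of the adult male shell along with most D1 neurons. Your driver is Drd2-Cre. With that driver and this allele, shell D1 cells score positive as often as they do in controls, so the ordinary expectation of selectivity holds. Process the littermates together, score them blind, and if the D2 signal drops as you expect, describe the shell loss as D2-selective.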